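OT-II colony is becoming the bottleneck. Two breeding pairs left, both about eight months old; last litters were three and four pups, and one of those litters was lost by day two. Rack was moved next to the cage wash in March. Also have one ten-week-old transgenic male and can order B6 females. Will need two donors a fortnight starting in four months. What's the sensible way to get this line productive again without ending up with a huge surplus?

Rebuild around the young male, since breeder age is the likeliest problem and cage wash disturbance probably adds to it.

1. Move the cages somewhere quiet and add nesting material.
2. Confirm his genotype and mate him now with two B6 females aged seven to eight weeks, matching any congenic marker. Their first pups should be usable in three months.
3. Keep the old pairs until he proves fertile. If neither female is pregnant within a month, try the old males with young females.
4. Type offspring by PCR or blood Vα2/Vβ5 staining, checking that both sexes inherit the transgene.
5. Aim for two litters monthly, giving about six carriers if he is hemizygous, enough for donors and replacements. Drop to one female if stock accumulates, and replace breeders at six to seven months.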